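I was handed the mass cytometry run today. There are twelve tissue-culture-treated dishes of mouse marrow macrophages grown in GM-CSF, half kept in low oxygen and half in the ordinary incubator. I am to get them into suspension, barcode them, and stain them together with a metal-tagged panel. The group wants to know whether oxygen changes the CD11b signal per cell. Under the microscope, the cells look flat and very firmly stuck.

Pooled staining cannot restore anything lost during detachment. Warm Accutase lowers CD11b staining, probably by proteolysis, and metal-tagged antibodies need intact epitopes just as fluorescent ones do. I can't assume both oxygen groups would lose equally.

So I'll keep the Accutase at room temperature, stop at ten minutes, and collect into cold medium with 10% serum. Whatever still clings gets gently scraped and pooled, with no extra time or warmth. The evidence is thin, so I'll first check our clone on live-gated cells against a dish scraped after 15 minutes in EDTA on ice.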